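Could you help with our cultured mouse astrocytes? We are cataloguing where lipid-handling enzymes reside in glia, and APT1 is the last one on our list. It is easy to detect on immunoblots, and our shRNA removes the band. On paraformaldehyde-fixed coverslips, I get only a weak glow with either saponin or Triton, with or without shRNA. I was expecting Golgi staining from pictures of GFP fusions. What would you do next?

An antibody can recognize a denatured protein on a blot yet miss it in fixed cells, where its epitope may be buried. That is the likely problem here, and another mild detergent is unlikely to solve it.

Substitute a denaturing treatment for your permeabilization step. After fixation and quenching, leave the coverslips for 30 minutes in Tris-EDTA (10 mM Tris base, 1 mM EDTA, pH 9.0) containing 5% SDS. Move the plate to 95°C for 5 minutes, keeping them covered. Let it cool, give three or more PBS washes, and block overnight in 0.5% BSA before adding antibodies.

Look first at mitochondria, using TOM20. The Golgi and surface pattern seems to be a consequence of GFP tagging, so do not optimize toward it.

Support comes from limited work in human cells, and laboratories disagree, so your astrocytes need their own test. Stain control and shRNA cultures after both Triton and retrieval, accepting only signal that falls with knockdown. Make sure the cells stay attached and organelles look intact, then confirm the location by blotting gradient-purified mitochondria.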